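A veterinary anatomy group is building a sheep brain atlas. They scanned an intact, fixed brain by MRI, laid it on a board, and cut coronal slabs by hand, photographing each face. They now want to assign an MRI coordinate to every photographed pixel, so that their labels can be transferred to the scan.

The knife crosses hemispheres that can spread apart and apparently slide lengthwise. Undoing that motion breaks the cut into two surfaces, which one smooth fit cannot follow.

Therefore, register each photograph twice, using each hemisphere's 3D mask. Each surface also bends, so finish by optimizing sparse in-plane and depth displacements together. Keep depth bounds generous, since human brains can need 6 to 7 mm.

The callosum remains continuous, so blend: T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline. Blending has only visual support, so check independent landmarks.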